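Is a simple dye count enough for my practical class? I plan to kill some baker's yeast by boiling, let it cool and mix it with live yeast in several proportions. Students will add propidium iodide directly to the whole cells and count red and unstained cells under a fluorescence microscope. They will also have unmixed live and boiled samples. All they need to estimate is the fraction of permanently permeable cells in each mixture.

A dye exclusion count tells you which cells let dye in while it was present, which need not include every cell that has been wounded. That gap matters when you study mild stress in living yeast. Under mild SDS, few cells take up dye in a short assay, although most later develop chitin spots, which also form after wounding. For that question, you would compare uptake with and without EGTA. If you digested the walls for Annexin V staining, you would also need a chitin stain to exclude background at bud scars.

Your students, however, are counting permanently permeable cells after a lethal treatment. Brief wounds are no part of that quantity, and you use neither digestion nor Annexin V. EGTA and Calcofluor would add nothing you need.

Have them confirm that the boiled sample stains and the live sample mostly does not, keeping the microscope settings the same. Then go ahead with the ordinary count, dividing red cells by total cells for each mixture.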